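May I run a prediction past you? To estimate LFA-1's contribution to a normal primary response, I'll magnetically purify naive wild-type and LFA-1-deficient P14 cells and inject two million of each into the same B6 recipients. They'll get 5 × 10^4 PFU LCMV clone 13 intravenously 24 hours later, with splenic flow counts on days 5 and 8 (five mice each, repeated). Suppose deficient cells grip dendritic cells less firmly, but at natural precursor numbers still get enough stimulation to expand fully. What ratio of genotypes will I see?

I'll follow the cells from the syringe. If roughly 10% engraft, two million of each genotype leaves about 400,000 P14 cells in a mouse that normally has a few hundred GP33-specific precursors. That is around a thousandfold excess, all seeking the same peptide on the limited number of dendritic cells presenting it early in infection.

At natural numbers, a weaker grip is enough by assumption, since a cell that lets go can readily engage again. With this crowd, access to antigen, costimulation and cytokines becomes limiting, and firmly attached wild-type cells should take a larger share. So many responders may also curtail the infection sooner, shortening the time available to catch up. Losing only one or two divisions would leave the deficient cells two- to fourfold behind. Sharing a host equalises the environment, but also puts the genotypes in direct competition.

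I also need to ask which cells reach the organ being counted. LFA-1 helps cells enter lymph nodes and remain in the liver, so deficient cells may be overrepresented in blood and spleen. That could mask part of an expansion deficit, although I would expect a disadvantage compounded over successive divisions to outweigh it. Spleen and lymph node counts on the day of infection would give the true starting ratio.

I therefore expect wild-type cells to outnumber deficient cells, as a rough guess by two- to severalfold, apparent by day 5 and persisting at day 8, even though natural precursor numbers would give about 1:1 expansion. That skew would overstate LFA-1's contribution to a normal primary response. I would transfer about 500 to 1,000 of each genotype and rely mainly on day 8, using enrichment if needed on day 5. Keeping one high-dose arm would show whether the gap depends on crowding.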